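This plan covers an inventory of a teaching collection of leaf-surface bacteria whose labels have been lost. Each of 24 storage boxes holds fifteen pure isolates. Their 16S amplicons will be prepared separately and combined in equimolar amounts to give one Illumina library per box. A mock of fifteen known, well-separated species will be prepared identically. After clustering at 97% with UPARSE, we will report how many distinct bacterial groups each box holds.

Every true member of an even mock is abundant, whereas many members of a natural community are rare. A threshold raised until the mock looks right can therefore strip real taxa from a sample such as a leaf washing, which would need a mild filter assessed on the samples themselves.

Our libraries each contain fifteen amplicons in equal amounts. A real OTU should receive roughly one fifteenth of the reads, about 7%, or a multiple of that where isolates cluster together. The pools thus have no rare members, and the mock is a fair model for setting the threshold.

After removing non-16S reads and chimeras, we will verify the fifteen mock species against their references. We will increase a per-library abundance threshold just until the surplus OTUs are gone, confirm that it lies far below the least abundant true member, and apply it unchanged to all boxes. The remaining OTUs will be counted at equal read depth. Counts will be reported as 97% groups, since closely related species may share an OTU.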